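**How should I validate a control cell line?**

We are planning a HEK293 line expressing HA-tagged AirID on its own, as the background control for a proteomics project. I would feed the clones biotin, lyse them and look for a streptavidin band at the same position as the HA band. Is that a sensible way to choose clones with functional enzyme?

AirID can be active without carrying detectable biotin itself. That is known for the unfused enzyme from wheat extract and E. coli. Whether it extends to mammalian cells or higher biotin doses is unsettled, so check before rejecting clones.

Immunopurify the enzyme and incubate it with biotin, ATP and magnesium, both alone and with an unbiotinylated AviTag protein of a distinct size. Add a substrate reaction without enzyme. Sample at the beginning and end, then blot for biotin and HA.

Clear up any labelling in the no-enzyme reaction first. If AirID alone gains biotin, its own band is a usable readout under those conditions. If only the AviTag protein does, disregard the absent band. If neither does, try more ATP and review expression, reagents and detection.

Labelling AviTag shows that the enzyme catalyses biotin transfer, but even wild-type BirA manages that. For proximity labelling you will need your bait fusion and a protein known to bind it. Keep the clones whose enzyme labels AviTag, and take that pair as your next experiment.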